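To estimate liver iron by MRI, radiologists often divide liver signal by muscle signal. On a stable scanner this can worsen precision, possibly because rapid pulsing leaves muscle with a faint, erratic signal.

Immunologists judge mutant B cells against normal cells in the same mouse. A strongly competing mutant can slow its neighbours' division, exaggerating its own apparent gain. Both results carry whatever happens to the reference.

**Exercise**

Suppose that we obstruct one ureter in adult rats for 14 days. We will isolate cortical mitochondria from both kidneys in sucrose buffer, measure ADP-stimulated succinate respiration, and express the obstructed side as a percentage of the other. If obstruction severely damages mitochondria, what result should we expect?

**Solution**

The reference shares a body with the injured organ, so it may respond too, and parallel changes cancel. Like the normal B cells, the opposite kidney has an altered life, with extra filtration and circulating injury signals. If it declines, the percentage will be misleadingly high and understate the damage. Unlike scatter from muscle, this error won't average away.

In mice obstructed for 14 days, the opposite kidney can lose about half its succinate respiration, so similar values may mean that both sides are impaired. In rats this is a suspicion to test. Add time-matched, sham-operated rats and assay all three kidney groups together at equal protein concentration. Compare each side with sham, with confidence intervals, and take obstructed versus sham as the effect.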